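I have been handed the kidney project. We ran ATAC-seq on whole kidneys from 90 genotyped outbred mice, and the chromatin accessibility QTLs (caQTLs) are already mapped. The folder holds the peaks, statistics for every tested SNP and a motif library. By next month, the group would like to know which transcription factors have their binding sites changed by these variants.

Whole kidney contains many cell types. A podocyte factor acts in few peaks, so comparing all caQTLs with all controls would bury it under unrelated variants and nonfunctional motif matches. GC matching would not undo that.

I need a single-cell ATAC atlas from kidneys of the same age. Other mice will do, since it only supplies each cell type's open regions. I will keep broadly open regions as their own set.

Within each set, I will compare caQTLs with tested, non-associated SNPs from that same set. With controls from everywhere, I would mistake ordinary podocyte motif content for a genetic effect.

For each motif, delta is the more accessible allele's score minus the other's. I will start by calling absolute deltas above 2 altered, then try nearby cutoffs. Fisher's exact test compares altered fractions, with correction across all motifs and sets.

I will also run the pooled test for broad factors. Evidence for the gain is thin, so I will check that each hit's regions open in cells expressing a candidate factor.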